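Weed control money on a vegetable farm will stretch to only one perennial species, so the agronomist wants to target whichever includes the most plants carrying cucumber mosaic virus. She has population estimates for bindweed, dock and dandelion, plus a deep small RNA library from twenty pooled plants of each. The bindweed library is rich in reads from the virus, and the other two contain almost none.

Screen all three pools by RT-PCR, test individuals from those that amplify, and only then rank the weeds.

To see why, let each infected plant yield y viral reads per million when sequenced alone. With k infected plants among twenty equal contributors, the pool gives roughly R = ky/20. Because y depends on virus abundance and silencing activity, it can differ by orders of magnitude between pools. Bindweed therefore cannot supply y for dock, where R could approach zero even with k = 20.

Individual testing measures k directly. Rank by population size times k/20, carrying through the binomial interval.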